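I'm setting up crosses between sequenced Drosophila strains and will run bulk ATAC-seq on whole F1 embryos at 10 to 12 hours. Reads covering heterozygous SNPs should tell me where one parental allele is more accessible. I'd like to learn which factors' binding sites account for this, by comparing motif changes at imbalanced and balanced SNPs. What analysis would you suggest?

Alongside your overall comparison, test within each cell population's regions. For bulk accessibility QTLs in the eye-antennal disc, this yields motifs that pooling fails to detect. Hybrid embryos may or may not share that gain.

Take a separate, stage-matched single-cell ATAC atlas and binarize its cisTopic topics at 0.985. Randomly select 40,000 well-covered, balanced SNPs (FDR above 0.95) across the resulting sets. In each set, use Fisher's exact test to compare how often its imbalanced and balanced SNPs move a Cluster-Buster score up or down by more than 3. Local controls keep a lineage's usual motifs from posing as hits. Correct over the entire grid of motifs and sets, then group motifs into families.

Now keep one imbalanced SNP per peak and repeat both tests with the same threshold and pool, leaving controls restricted by set. Count the families added by the sets. Compare with about 100 shuffles in which peaks change sets together with their SNPs, holding set sizes and imbalanced counts similar.

Pursue the extras as candidates in binding assays if the real sets clearly win. If they don't, publish the overall comparison.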